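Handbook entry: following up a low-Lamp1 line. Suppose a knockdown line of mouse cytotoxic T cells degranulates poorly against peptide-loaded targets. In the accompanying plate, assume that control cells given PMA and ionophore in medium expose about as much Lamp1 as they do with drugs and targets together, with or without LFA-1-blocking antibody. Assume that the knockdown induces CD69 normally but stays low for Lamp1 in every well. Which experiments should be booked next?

Lamp1 reaches the surface when granules fuse with the plasma membrane, an event that normally follows target binding and signalling. Where drugs alone release little, robust degranulation still relies on antigen and LFA-1, and a poorly adhering line can look secretion-deficient. That dependence is not the same in every lab, so check it on each new setup.

1. Compare the control wells first, because they show what the assay requires. Here, drugs alone give essentially the full response, and targets have little to add.
2. Look at the blocked wells. Release survives LFA-1 blockade, so this response does not rely on that integrin.
3. Read the knockdown under drugs alone. It fails where controls succeed without any target, which means that poor target contact cannot explain the gap.
4. Confirm stimulation. Normal CD69 shows that the cells are responding to the drugs.
5. Take the usual reading and book the granule experiments. Start with granule number and total Lamp1, since a smaller store would also lower the signal, and then examine delivery and fusion.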